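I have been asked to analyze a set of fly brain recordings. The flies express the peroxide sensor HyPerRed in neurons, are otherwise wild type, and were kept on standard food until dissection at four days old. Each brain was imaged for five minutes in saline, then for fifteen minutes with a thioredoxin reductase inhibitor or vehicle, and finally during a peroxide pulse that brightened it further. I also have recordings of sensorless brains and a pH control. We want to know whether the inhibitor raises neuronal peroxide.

Can I take brightness at face value? I would hesitate if antioxidant metabolism had been impaired for days or weeks. Protein redox sensors can go dark under those conditions, beyond ordinary fading with age, and stressed tissue then appears to contain less peroxide. That would call for validation at each age and an independent damage stain.

These brains first met the inhibitor on the microscope, for fifteen minutes. Both groups came from the same healthy stock, and every brain still answered the closing pulse. The usual analysis is appropriate.

I will correct for movement, outline the same region in each brain, and subtract the background measured in sensorless tissue. F0 will be the mean over the saline period, and the response will be (F − F0)/F0. I will average the last three minutes before the peroxide pulse and compare inhibitor with vehicle, counting each brain once. The vehicle traces account for bleaching and drift. Provided the pH control is flat, I will report a larger rise with inhibitor as increased peroxide.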